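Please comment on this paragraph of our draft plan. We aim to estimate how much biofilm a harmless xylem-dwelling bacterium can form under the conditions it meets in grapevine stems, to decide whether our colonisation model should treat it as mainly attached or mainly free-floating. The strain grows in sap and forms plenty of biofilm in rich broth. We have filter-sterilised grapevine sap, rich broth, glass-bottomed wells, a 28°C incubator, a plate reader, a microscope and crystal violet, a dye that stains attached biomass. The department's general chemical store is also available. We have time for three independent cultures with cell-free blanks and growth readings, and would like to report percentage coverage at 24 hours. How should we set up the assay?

The assay must reproduce the choice a cell faces in a vessel, between staying in the sap and settling on the wall. Rich broth changes both nutrition and adhesion, so it serves only as a positive control. An inoculum grown in sap avoids carrying broth along, and outright starvation is unlikely because the strain is known to grow there.

Once in the well, the cell meets glass. In a stem it would meet cellulose, lignin and the pectin of pit membranes. Attachment often depends on surface chemistry, so sparse coverage on glass could send the model towards free-floating cells for a reason absent from the plant. Good biofilm in broth does not exclude this, since broth may supply a conditioning film and support more matrix. Sap might condition the glass too, but it is dilute and cannot be assumed to imitate a wall.

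A cellulose surface is a closer match and can probably be made from store chemicals. Cellulose acetate can be cast thinly on coverslips, converted to cellulose with dilute sodium hydroxide, rinsed to neutrality and placed in the wells. It remains transparent and insoluble. Lignin and flow are still missing, which limits the estimate without removing its value.

At 24 hours, rinsing discards the free cells, although they are half of the comparison. Low coverage could represent most of a small population. The withdrawn liquid and rinse should therefore be kept and counted microscopically, for comparison with attached cells estimated over a known area. Crystal violet then colours the film as well as the bacteria, so coverage should come from images thresholded against coated, cell-free sap blanks, as bulk absorbance could be mostly background.

Glass being misleading is a substantial risk, though unproven for this strain. The recommended setup is three independent cultures in sap at 28°C on cellulose, with bare glass alongside. Report coverage for both, and base the model provisionally on the attached share of cells on cellulose.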